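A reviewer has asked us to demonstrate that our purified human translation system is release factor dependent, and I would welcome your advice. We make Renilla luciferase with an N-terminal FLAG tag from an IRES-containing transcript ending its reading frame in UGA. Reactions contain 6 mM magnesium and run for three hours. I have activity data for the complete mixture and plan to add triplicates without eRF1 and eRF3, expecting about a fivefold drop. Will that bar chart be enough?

Make a blot the main panel, and expect two bars of similar height. Under your conditions, ribosomes may eventually misread UGA instead of waiting there, yielding an extended luciferase that can remain active.

Map the downstream in-frame stop and the transcript end, then convert those distances at 0.11 kDa per codon to select your gel. Set up complete reactions, reactions missing both release factors, and a no-eEF2 control for real loss of synthesis. Sample each for activity and for FLAG detection.

Search the whole omission lane for higher bands, scaling up if they are weak. Then add RNase A to an aliquot. If the bands hold their position, they probably represent longer polypeptides, which is the evidence your reviewer needs. If they drop, they were peptidyl-tRNA. Reproduce the shift with an unrelated protein.

Plot activity on a linear axis. Should a small gap matter, use pilot variability to calculate 16 × (standard deviation / difference)² independent reactions per condition, giving about 80% power at 5% significance.

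This outcome has not been uniform across laboratories, so try one set before promising the figure.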